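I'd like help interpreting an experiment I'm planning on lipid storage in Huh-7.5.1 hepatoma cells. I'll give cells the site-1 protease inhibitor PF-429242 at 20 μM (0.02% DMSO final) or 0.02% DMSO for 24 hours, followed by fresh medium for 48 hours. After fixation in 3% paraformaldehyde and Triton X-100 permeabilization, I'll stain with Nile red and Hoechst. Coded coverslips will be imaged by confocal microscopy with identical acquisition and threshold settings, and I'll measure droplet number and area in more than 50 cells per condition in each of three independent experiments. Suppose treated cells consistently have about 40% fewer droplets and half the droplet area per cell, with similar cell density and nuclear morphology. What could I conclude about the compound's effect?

The solvent is the first thing that might do more than its intended job, since DMSO can alter hepatoma differentiation and lipid metabolism. Those effects generally need concentrations around 1%, often for days. Here it is 0.02%, roughly 3 mM and fifty times lower, and it is removed two days before fixation. Both groups receive the same amount, so it would have to interact strongly with the inhibitor to explain a halving of droplet area. That is implausible.

Processing deserves a closer look. Paraformaldehyde crosslinks proteins but does not fix neutral lipid, and Triton can strip droplet surface proteins and extract some lipid. Nile red also stains membranes, particularly in its red emission range. These effects could shift absolute counts, and a fixed threshold will miss droplets that shrink below detection. However, droplet cores generally survive brief, mild permeabilization, and both groups are handled alike. Creating a twofold difference from equal stores would require strongly selective extraction, which nothing here suggests. Some of the fall in number may simply be shrinkage, which still means less stored lipid.

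The fresh medium removes the inhibitor and resupplies serum lipids, allowing some recovery. That would tend to reduce the difference, and it means the measurement describes cells 48 hours after withdrawal. Similar density and nuclear morphology make gross toxicity an unlikely explanation.

The supported conclusion is that 24 hours of 20 μM PF-429242 reduces lipid droplet storage in Huh-7.5.1 cells, with about 40% fewer detectable droplets and half the droplet area two days after removal, without evident cell loss. This fits inhibition of site-1 protease and reduced SREBP-driven lipid synthesis, although imaging alone does not establish that mechanism, show that the enzyme remains inhibited after washout, or mean that triglyceride mass has fallen by exactly half.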